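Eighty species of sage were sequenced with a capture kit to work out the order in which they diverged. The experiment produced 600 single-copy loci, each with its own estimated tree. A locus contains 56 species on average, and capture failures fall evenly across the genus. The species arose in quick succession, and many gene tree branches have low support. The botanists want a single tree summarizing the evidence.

Under incomplete lineage sorting, the most probable unrooted gene tree for any four species matches the species tree. This justifies seeking the tree that agrees with the most gene quartets. Estimation error corrupts some quartets, so discounting those with weak support or long terminal branches usually helps. That gives hybrid weighted ASTRAL.

Next, let each species be recovered independently with probability p. A given quartet then appears in about Gp⁴ of G genes. At p = 0.2, 600 genes supply roughly one observation per quartet. Around that sparsity, the weighted program can trail ASTRAL-III, though the evidence is limited and the cause unknown. One would then run Asteroid, unweighted ASTER and ASTRAL-III together. If recovery instead followed clades, support-weighted ASTRID would be preferable.

Here p = 56/80 = 0.7, giving about 144 observations per quartet. Absences are scattered and amount to 30%, well within the 20–60% range where weighting leads.

The usual analysis therefore stands. Retain weak branches, calculate aBayes supports, map them from [1/3, 1] onto [0, 1] using (3s − 1)/2, and run hybrid weighted ASTRAL.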